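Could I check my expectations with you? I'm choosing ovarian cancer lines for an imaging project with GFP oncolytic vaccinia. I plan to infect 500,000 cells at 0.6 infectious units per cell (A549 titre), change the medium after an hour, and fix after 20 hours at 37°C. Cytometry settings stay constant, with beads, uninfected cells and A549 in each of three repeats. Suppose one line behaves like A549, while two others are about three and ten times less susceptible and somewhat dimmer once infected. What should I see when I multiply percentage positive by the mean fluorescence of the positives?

Virus lands on cells roughly at random, so 0.6 units per cell initially infects about 45% of an A549-like line. Threefold and tenfold lower susceptibility give about 18% and 6%. Could that dose squeeze the lines together? They would need to be nearly all infected or down at background, and these values sit comfortably between. Some secondary spread by 20 hours may raise the percentages, but shouldn't reorder lines so far apart.

Relative to A549, percentages alone give roughly 1, 0.4 and 0.13, and dimmer fluorescence lowers the last two further. Your products should separate clearly, with one line near A549, one severalfold lower and one roughly tenfold lower or more.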